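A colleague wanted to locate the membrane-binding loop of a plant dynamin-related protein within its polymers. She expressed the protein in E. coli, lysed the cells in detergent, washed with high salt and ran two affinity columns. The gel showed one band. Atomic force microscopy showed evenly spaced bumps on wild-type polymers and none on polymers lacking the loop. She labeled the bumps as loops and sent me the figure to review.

Bacterial lipid can apparently stay on a membrane-binding protein throughout such a purification, unseen on a protein gel. It would repeat wherever the loop repeats and disappear when the loop is deleted, so her label is premature.

She should extract both preparations and a buffer blank with chloroform and methanol, then test for bacterial phospholipids and residual detergent by mass spectrometry. If lipid appears, she should see whether stripping it removes the bumps and adding it restores them. Sensitive negative assays and a fixed, loop-sized volume would favor her reading.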